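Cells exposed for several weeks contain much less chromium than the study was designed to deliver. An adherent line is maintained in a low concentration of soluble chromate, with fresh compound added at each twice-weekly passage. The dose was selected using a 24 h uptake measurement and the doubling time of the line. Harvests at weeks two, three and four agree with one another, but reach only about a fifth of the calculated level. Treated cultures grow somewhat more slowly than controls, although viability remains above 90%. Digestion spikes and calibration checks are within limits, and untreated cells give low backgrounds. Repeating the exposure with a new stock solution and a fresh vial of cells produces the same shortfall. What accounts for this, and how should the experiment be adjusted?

Most likely the calculation overpredicts, and the cells have reached their true steady state. Extrapolating from 24 h uptake and doubling time assumes that uptake continues at the first day's rate and that chromium is lost only through division. With daily doubling, that predicts twice the 24 h level. In passaged cells, however, chromium can settle at roughly a third of the 24 h level despite fresh dosing and slower growth, enough to explain your shortfall. The ratio may differ in your line, so compare your plateau with your own 24 h value.

Why it settles lower is uncertain. Denser cultures leave less chromate per cell, and division dilutes chromium between feeds. Exposure may also fade as medium components and cells reduce chromate to Cr(III), which enters poorly. Alternatively, chromium may be lost through efflux or detachment of heavily loaded cells, which viability counts on attached cells miss. Finally, the population may have adapted by reducing uptake.

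Choose the dose from the measured plateau, which should scale roughly with concentration. Run a two- to three-week pilot at one, two, three and five times the present concentration, measuring weekly. Keep the medium volume fixed, and always harvest at the same confluence and time after feeding.

Track doubling time and colony formation, since growth is already affected and five times the dose may be intolerable. If the target proves toxic, use the highest sustainable dose and report the measured burden. If you need a matching 24 h arm, scale its dose by the ratio of chronic to acute burden, then test doses around that estimate at the same density.

If you need the cause, follow one passage interval, measuring cellular chromium at 6, 24, 48, 72 and 96 h. Measure Cr(VI) in the medium too, including a cell-free flask. Total chromium will not reveal reduction, so use diphenylcarbazide or, at submicromolar levels, ion chromatography with ICP-MS. If Cr(VI) disappears, replace the medium daily or every other day, adding chromate just before use, and remeasure the plateau. In parallel, move loaded cells into clean medium and follow total cellular chromium per dish, which division alone will not lower. Compare uptake over a few hours in naive and long-exposed cells at equal density, subtracting their starting burdens.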